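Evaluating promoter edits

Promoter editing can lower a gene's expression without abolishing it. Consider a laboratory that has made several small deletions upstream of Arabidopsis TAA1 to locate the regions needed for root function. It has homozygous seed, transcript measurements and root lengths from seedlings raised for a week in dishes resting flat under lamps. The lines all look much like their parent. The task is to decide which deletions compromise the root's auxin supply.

An assay for partial loss of function must first be able to detect the established mutant. Flat, illuminated plates fail this requirement, since the taa1 mutant wei8 itself makes roots of roughly normal length on them.

Sensitivity depends on combining vertical orientation with a transfer from darkness to light. The transfer alone yields shorter wei8 roots. On upright plates, it produces severe gravitropic defects and meristem degeneration, features ordinarily associated with the wei8 tar2 double mutant. Genetically increasing auxin production partly relieves both, although why these conditions aggravate them is unknown.

Prepare replicate plates of MS medium with 1% sucrose and about 1% agar. On the surface of each, sow a row containing the parent, wei8 and the edited lines. Stratify for three days at 4°C and illuminate for two hours. Set the plates vertically in darkness at about 22°C for three days, then give four days of continuous light without changing their orientation.

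Photograph the seedlings in place. Measure each root's length and calculate its vertical growth index, the downward distance from base to tip divided by length. A root that descends only half its own length scores 0.5. Next, examine propidium iodide-stained tips with a confocal microscope, recording meristem size and the frequency of degeneration.

Interpretation begins with the controls. The parent should descend with intact meristems, while wei8 should wander and degenerate. Without that contrast, a normal-looking edited line tells us nothing, and orientations and light schedules should be compared until the controls separate well. Because the enhancement is supported chiefly by images of a single mutant, its strength must be established locally.

Confirm affected lines by rescue or by measuring auxin under the same conditions. State orientation and light history in every figure. Deletions that leave roots normal may still matter in other organs or at later stages.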